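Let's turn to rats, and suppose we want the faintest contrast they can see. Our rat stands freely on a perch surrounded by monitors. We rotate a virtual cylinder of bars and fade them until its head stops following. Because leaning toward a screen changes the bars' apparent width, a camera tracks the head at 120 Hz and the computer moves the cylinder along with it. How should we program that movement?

You probably want it instantaneous. Yet whenever the cylinder slides, bars grow on one side, and rapid growth is how an approaching predator looks. The animal may start, the computer slides the cylinder again, and now each is driving the other. Better tracking won't cure that.

We therefore make the cylinder take its time. Place its center at the average of the last 80 head positions, roughly 0.7 seconds' worth, using the first valid reading to fill the buffer. Leave the spin alone, and score head angles that haven't passed through this average. Resist filters that speed up when the animal does, because they preserve the alarming shifts.

Now comes the essential part. This behavior has been described only informally, in mice, so check what your rats actually do. Record head and center together with a live animal on the perch. If you see shift, jerk, shift, jerk, stretch the window until that pattern disappears, and keep it for every group. You pay with a brief spatial frequency error, roughly the offset divided by screen distance.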